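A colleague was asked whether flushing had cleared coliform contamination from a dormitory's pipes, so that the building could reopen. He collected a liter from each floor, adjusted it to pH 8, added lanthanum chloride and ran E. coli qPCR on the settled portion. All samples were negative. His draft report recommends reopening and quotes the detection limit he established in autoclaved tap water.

The detection limit came from autoclaved water, but the dormitory samples were never autoclaved. In such samples lanthanum alone may provide no enrichment, and adjusting to pH 8 does not prevent that. These negatives cannot justify reopening.

He should resample, dissolving sodium bicarbonate to 20 mM (1.68 g per liter) before adding 0.2 mM lanthanum chloride. This usually improves capture greatly, though unequally across species. He must then reestablish the detection limit with E. coli spiked into fresh dormitory water. Low counts can still be missed, so standard coliform testing should decide clearance.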